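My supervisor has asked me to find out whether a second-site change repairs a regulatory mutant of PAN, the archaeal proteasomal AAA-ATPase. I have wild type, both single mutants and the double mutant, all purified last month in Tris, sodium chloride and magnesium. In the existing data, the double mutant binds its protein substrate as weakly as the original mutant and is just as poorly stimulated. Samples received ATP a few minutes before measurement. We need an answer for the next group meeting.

It is tempting to answer "no rescue", but all I know is that there was none in protein made without nucleotide. Purification conditions could be concealing suppression, or even producing the original defect. Those few minutes with ATP do not rule out either possibility, and thawing more aliquots would only repeat the same history.

That means eight preparations. I will split each of four cultures before breaking the cells, then carry one set through with 1 mM ADP in all solutions and the other through otherwise identical solutions lacking it.

Concentrations will come from a dye assay. My tenfold dilution will carry over 100 µM ADP, so I will supplement the other set to match. Then I need binding, unstimulated rates and rates at saturating substrate, with each set judged against its own wild type and confirmed in fresh preparations.

If rescue appears in only one set, I will present both and call it dependent on purification. I cannot assume that the ADP set is closer to the cell. Nor do I know that PAN is sensitive, since the precedent is a single enzyme, so the first round will be my pilot.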